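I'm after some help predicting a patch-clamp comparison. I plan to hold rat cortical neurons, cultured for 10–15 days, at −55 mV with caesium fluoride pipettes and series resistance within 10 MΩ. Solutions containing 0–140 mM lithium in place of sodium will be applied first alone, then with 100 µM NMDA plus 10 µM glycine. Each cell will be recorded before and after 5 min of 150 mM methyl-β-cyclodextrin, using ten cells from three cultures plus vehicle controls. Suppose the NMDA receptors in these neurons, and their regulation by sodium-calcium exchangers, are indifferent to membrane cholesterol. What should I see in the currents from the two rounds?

The amplifier records all current crossing the membrane and seal, whether or not it passes through NMDA receptors. If receptors and exchangers ignore cholesterol and the cells stay healthy, the two lithium concentration-response curves should overlap, apart from rundown also seen with vehicle.

Leak is the threat to that prediction. A small, steady increase would be removed by subtracting the lithium-only baseline. However, 150 mM methyl-β-cyclodextrin is roughly 200 g/L, far above the usual 1–10 mM. It would extract phospholipid as well as most cholesterol, and add roughly 150 mOsm or more to the bath. Five minutes should severely damage membranes and seals. For scale, an input resistance falling to 50 MΩ would pass about 1 nA at −55 mV, comparable to the NMDA response, and an unstable leak of that size cannot be reliably subtracted.

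The likeliest outcome is therefore a normal first round, followed by large, drifting holding currents even without NMDA, and reduced, erratic or unrecordable responses, with many cells lost. Vehicle cells would stay healthy, making the damage look like cholesterol dependence. Check whether 1.5 mM was intended, and use about that concentration while monitoring input resistance, with a cholesterol-loaded cyclodextrin control. Only then should the two rounds match.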